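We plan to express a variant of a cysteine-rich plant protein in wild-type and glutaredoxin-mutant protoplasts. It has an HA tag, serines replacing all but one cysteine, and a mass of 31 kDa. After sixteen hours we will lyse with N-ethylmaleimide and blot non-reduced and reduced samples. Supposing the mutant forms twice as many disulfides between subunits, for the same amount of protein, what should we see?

You are inferring a number of bonds from whether molecules stay together, which can fail when a readout needs only a few of the bonds present. Additional ones then change nothing visible. That is probably why very cysteine-rich proteins can run wholly as oligomers in two genotypes and differ only under partial reduction.

Such masking requires spare links, however, and your variant has a single cysteine. Each subunit can make at most one disulfide, so every new bond between subunits turns two monomers into a dimer.

Expect the share of protein in the dimer band to be roughly twice as large in the mutant's non-reduced lane, and expect reduction to return both samples to monomer. Run the two conditions as planned, keep the signal within the linear range, and compare dimer as a fraction of each lane's total.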